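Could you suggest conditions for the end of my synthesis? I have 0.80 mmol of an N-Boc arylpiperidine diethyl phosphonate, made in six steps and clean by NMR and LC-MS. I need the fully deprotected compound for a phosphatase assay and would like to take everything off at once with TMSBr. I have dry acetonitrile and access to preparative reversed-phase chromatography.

Most chemists would reach for TMSBr with no base and evaporate the byproducts afterwards. By then, though, the liberated ethyl bromide may already have ethylated your piperidine, which need not stay protonated under dry conditions. I would put both 3-mercaptopropyl silica and triethylamine in first. This rests on one compound family, so commit only 0.08 mmol initially.

1. Combine that portion with 0.32 mmol of triethylamine and 0.32 mmol of supported thiol (0.27 g of dry silica at 1.2 mmol/g) in dry acetonitrile under nitrogen.
2. Add 0.64 mmol of TMSBr dropwise over ice, then stir at room temperature. Monitor by LC-MS, allowing up to two days and topping up if cleavage stalls.
3. Filter, rinse and concentrate. Hydrolyze for an hour in aqueous methanol, adding aqueous methanol washings from the silica.
4. Remove triethylammonium on your column, since it resembles N-ethyl by NMR.
5. Investigate any mass 28 units high. A methylene near 3.9 ppm means unfinished cleavage, while one near 3.2 ppm calls for more thiol and less time.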